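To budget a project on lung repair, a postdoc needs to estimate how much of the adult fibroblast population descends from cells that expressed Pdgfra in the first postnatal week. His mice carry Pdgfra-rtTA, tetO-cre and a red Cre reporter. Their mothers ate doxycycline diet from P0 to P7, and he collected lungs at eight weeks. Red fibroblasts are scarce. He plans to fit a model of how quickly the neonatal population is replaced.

An adult lineage count includes only descendants of cells that were labeled in the first place, and pups dosed solely through milk probably get too little doxycycline to label most of them.

**Question 1. How could this distort the model?**

Descendants of missed cells would be counted as newcomers. The model would overstate replacement and understate the neonatal contribution. Adult sections alone cannot distinguish cell loss from weak induction.

**Question 2. How should he prepare a cohort suitable for modeling?**

He should withhold doxycycline during pregnancy, then inject each newborn intraperitoneally with 100 mg/kg at P0. The volume in microliters is dose (mg/kg) × weight (g) ÷ concentration (mg/mL), so a 1.6 g pup receives 16 µL at 10 mg/mL. The mothers eat 625 mg/kg diet from P0 to P7. Injecting them would not bypass the milk.

**Question 3. Which baseline does the model need?**

It needs the fraction of PDGFRα-positive cells that are red in littermates at P7, plus background from undosed mice of the same genotype. Because the shortfall with diet alone is not well quantified, a diet-only litter collected at P7 would help him judge his existing data.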